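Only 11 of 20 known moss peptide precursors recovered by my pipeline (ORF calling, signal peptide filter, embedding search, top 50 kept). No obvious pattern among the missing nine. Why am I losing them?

My best bet is that most are lost before the embedding search, but you can find out directly by tracing the nine through your intermediate files. Locate each with tblastn or miniprot, then check whether its complete protein was called, whether it passed the signal peptide filter, and where it ranks in the uncut list. Use the eleven successes as controls.

The likely causes, in order, are these:

1. The ORF is missing or incomplete. Minimum lengths of 100 codons discard many precursors, and introns break genomic ORFs. Lower the minimum to about 25 to 30 codons, retain alternative starts, and add translated transcripts and annotated proteins. If the locus itself is absent, check the assembly version or, for a transcriptome, the tissue sampled.

2. The signal peptide filter rejects it. A wrong start codon can remove or bury the signal, and some plant peptide precursors have none. Run the nine reference sequences through the predictor. If they pass, fix your start sites. If they fail, relax the threshold or use the score as an annotation instead of a filter.

3. The top 50 is too tight. Ranks just beyond 50 suggest crowding by isoforms, paralogues or one dominant family. Collapse near duplicates and keep a few hundred hits per query or family.

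4. The embedding misses the conserved part. Ranks in the thousands suggest that variable prodomains and signal peptides dominate the average. Try embedding the mature region in both queries and candidates, and check that padding is excluded from pooling. If you use mean-pooled ESM-1b, also try Manhattan or Euclidean distance on unnormalised vectors, since cosine can bury short relatives in a genome-sized background. This doesn't always help, so compare the ranks of your known precursors before switching.

Several small losses could explain the lack of a pattern, since three stages that each retain 82% leave you with about 11 of 20.

For families that still fail, add profile HMM or motif searches and merge the results. When you retest, exclude each precursor from its own query set and keep a few known examples out of the tuning, so that recovery reflects your chance of finding new ones.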